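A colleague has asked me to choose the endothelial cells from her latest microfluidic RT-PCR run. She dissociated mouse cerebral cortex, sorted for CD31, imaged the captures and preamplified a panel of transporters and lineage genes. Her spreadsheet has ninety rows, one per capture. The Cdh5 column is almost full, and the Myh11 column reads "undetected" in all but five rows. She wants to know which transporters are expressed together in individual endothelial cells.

Before I delete any rows, I should ask whether rejecting all Myh11-positive cells could cost me the population she wants. That can happen with fresh aorta, where smooth muscle dominates and preamplification may reveal faint Myh11 in every endothelial cell. There I would have to compare levels with real smooth muscle and place a cutoff between the groups.

Her cells are from brain, though, and Myh11 appears in only five captures. There is no general background, so the usual strict filter is right. I will work through it in this order.

First, I will confirm that her assays span introns, since leftover genomic DNA could make a transporter look ubiquitous.

Second, I will go through the images and keep only single cells that also express Gapdh and Hprt. This matters for her question, because two cells in one chamber would create false coexpression.

Third, I will calculate expression as 2^(LoD − Ct), taking the detection limit as 24 unless her setup uses another value. Undetected reactions become zero.

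Fourth, I will keep Cdh5-positive cells and drop any with detectable Myh11, Ptprc or another foreign lineage marker on her panel. The five Myh11-positive captures go regardless of their level. Losing them costs little, while keeping a mural cell could add a misleading transporter combination.

Fifth, I will check the survivors against genes I did not filter on. I expect Gpr116 and Eltd1 in most, and little or no Lgr6 or Mrgprf. Anything strong for both sets is a suspected doublet.

Last, I will write down the losses for each marker. Losing up to about a fifth at lineage filtering would be unremarkable, whereas a rule that took most cells would need investigating. Then I can send her the filtered table for the coexpression analysis.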